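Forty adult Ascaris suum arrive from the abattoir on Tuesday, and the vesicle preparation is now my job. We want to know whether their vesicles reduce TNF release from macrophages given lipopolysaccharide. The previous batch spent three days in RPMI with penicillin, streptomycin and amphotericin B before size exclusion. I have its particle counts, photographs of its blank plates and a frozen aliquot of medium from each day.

Tuesday's worms need ciprofloxacin in both wash and medium, because the old mixture can leave mycoplasma alive. Those bacteria could elute with the vesicles and shift TNF through TLR2, while plates and endotoxin assays revealed nothing.

I'll make up 0.9% saline with ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. The worms get four changes of 15 minutes, then three of an hour, at 37 °C. Afterwards they go into serum-free RPMI with each dose halved, renewed daily until I finish on Friday.

I'll hold each harvest separately until both its mycoplasma PCR and its plate are negative. The previous batch goes down as "mycoplasma status unknown" until I have run PCR on those aliquots.

For the macrophages, I still need an endotoxin reading on the final stock, plus wells with vesicles alone, vesicle-depleted fractions and processed worm-free medium. Whether the drug alters vesicles is unsettled, so a separate flask without it, also tested by PCR, would be a useful comparison.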